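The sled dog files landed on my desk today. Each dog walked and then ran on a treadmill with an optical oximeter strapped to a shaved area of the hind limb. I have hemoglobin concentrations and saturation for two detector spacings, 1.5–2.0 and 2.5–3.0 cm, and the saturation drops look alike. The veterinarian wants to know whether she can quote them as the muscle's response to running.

These numbers come from how steeply light fades with distance through skin, fat and muscle. Thin pigment barely alters that slope, whereas millimetres of fat can mute desaturation at both spacings alike. Their resemblance therefore shouldn't reassure me.

I'll request probe-site fat thickness for every dog and regress each spacing's walk-to-run drop on it. If drops shrink with thickness, and sex or fitness doesn't explain that, I'll call them probably attenuated. Higher total hemoglobin at the longer spacing would also suggest layering. The limited human evidence gives me no canine correction factor.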